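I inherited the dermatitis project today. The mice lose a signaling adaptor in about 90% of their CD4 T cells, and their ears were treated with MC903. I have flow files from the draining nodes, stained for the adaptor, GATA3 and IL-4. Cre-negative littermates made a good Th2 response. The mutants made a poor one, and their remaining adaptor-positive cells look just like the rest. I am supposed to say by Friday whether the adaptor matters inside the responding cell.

I should recommend mixed bone marrow chimeras and hold the verdict until we have them. It is tempting to say that keeping the adaptor makes no difference. But only a tenth of these cells keep it, and Th2 differentiation feeds on IL-4 from other T cells. Perfectly capable cells could be sitting there without a signal.

How much company do they need? The intact fraction is one minus the product of mutant share and deletion efficiency, so an equal mix gives me 55%. I will put CD45.1/CD45.2 wild-type and CD45.2 mutant marrow into irradiated CD45.1 hosts, wait at least eight weeks, and treat the ears. After excluding host cells, I will compare GATA3+ IL-4+ frequencies between donors, paired by mouse.

I cannot assume 55% is enough, so I also want wild-type-only chimeras as a benchmark. If wild-type cells falter in the mix, I will repeat with less mutant marrow. If they respond well and the mutants still lag, I can call the defect intrinsic. If both recover, the surroundings were probably responsible.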